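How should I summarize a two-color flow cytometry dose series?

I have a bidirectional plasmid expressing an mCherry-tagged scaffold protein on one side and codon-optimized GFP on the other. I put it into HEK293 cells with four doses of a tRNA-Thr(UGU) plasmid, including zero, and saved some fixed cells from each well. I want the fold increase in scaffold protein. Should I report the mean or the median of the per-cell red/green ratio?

Best answer: Look at each color separately before taking either summary. In HEK293 cells, expect this tRNA to brighten GFP too, even though standard pairing rules assign nearly all its threonine codons to another tRNA. Sharing a plasmid equalizes delivery, but both products can still respond. If they rise equally, red/green shows nothing.

Stain your saved cells for an endogenous protein, using a blot to confirm that it stays constant relative to total protein. After compensation and background subtraction, calculate (mean red/mean stain) at each dose and divide by the same quantity at zero. Repeat for green. Use all intact single cells, since gating on GFP brightness could select different populations at different doses.

The stain does not track uptake, so average independent transfections and measure plasmid DNA if delivery seems to vary with dose. Also run a GFP-only dose series and an unrelated tRNA. The evidence for this effect is narrow, so you need to measure its size yourself. Unless green proves flat, red/green tells you only which protein responds more strongly.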